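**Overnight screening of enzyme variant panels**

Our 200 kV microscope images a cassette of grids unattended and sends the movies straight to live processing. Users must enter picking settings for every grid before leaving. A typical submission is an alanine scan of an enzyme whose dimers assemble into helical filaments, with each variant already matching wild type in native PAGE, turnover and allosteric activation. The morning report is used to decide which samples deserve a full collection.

1. Locate every substitution on the filament model before copying wild-type settings. Flag contact residues, including those that support backbone contacts or reorient during assembly. These variants can freeze as free dimers despite normal assays, since dimers may be fully functional and gel bands do not demonstrate filaments.

2. Measure melting temperatures and subtract the wild-type value from each. A drop adds concern, but set no cutoff, because domain destabilization also causes one.

3. Assign flagged variants a dimer-sized blob picker, a box 1.5–2 times the dimer's length and a larger pick for dimer pairs. Turn helical symmetry off. This step matters most, because a filament tracer can report a grid full of good particles as empty.

4. Load wild type at matching concentration and buffer, so that missing filaments can be interpreted.

5. Give each ligand condition its own solubility check and grid, since ligands can change assembly or cause precipitation.

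6. Review raw images and reference-free classes in the morning, and enable tracing wherever filaments appear. This precaution rests on limited evidence, and some interface variants still polymerize.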